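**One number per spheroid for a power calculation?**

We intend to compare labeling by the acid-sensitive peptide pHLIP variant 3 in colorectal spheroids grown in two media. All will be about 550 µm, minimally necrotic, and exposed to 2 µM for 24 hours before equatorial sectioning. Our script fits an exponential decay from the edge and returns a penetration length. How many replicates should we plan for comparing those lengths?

**Best answer**

Before counting replicates, look at what the model assumes: that signal can only fall with distance from the source. A probe that accumulates over many hours need not obey that, because its final distribution also records where it was kept.

Acid-driven insertion favors your spheroids' centers. Forced through a profile that rises inward, the script will fail or return a huge length, and you could report greater acidity as better penetration. More replicates won't repair that.

Expect a moderate nonspecific signal in the outer 50 µm, a trough at roughly 50-100 µm, and a core much brighter than the rim, probably from retention of inserted peptide. Run a pilot in both media, with parallel spheroids given non-inserting K-pHLIP. Plot background-subtracted intensity in 20 µm bins and locate the trough yourself, since it may differ in your line. For each spheroid, take the mean control-corrected intensity beyond the trough, where pHLIP rises and the control doesn't. Base your power calculation on how much that value varies between independent cultures.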